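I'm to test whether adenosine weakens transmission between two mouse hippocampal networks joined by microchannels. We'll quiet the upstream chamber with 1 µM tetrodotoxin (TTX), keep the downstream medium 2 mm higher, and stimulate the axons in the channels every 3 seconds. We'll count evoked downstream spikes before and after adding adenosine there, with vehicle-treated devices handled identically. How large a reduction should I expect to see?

Pipetting alone can change a culture's firing, but the vehicle devices will account for that. What bothers me more is that my silencer stops the very process my stimulus depends on, and only a slow flow separates the two sites. In any such arrangement, a little stray inhibitor can remove the signal along with the background.

Here the stimulus needs working sodium channels in axons lying just beside the TTX bath. The counterflow ought to protect them, yet with upstream TTX I should expect to lose about nine tenths of the evoked responses, probably because flow through axon-filled channels isn't what the calculation says. Spontaneous firing downstream would look normal. Adenosine would have almost nothing left to reduce, and I might call the connection insensitive to it.

So I can't expect a measurable reduction until I replace TTX with blockers of excitatory synapses, which spare conduction even if they seep. I'll record an untreated baseline, add CPP and CNQX upstream at 50 µM each, keep the height difference, and discard the first 20 minutes. Then I'll count spikes 10–300 ms after each pulse in both chambers. The adenosine goes in once the upstream responses have gone and the downstream ones are still there.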